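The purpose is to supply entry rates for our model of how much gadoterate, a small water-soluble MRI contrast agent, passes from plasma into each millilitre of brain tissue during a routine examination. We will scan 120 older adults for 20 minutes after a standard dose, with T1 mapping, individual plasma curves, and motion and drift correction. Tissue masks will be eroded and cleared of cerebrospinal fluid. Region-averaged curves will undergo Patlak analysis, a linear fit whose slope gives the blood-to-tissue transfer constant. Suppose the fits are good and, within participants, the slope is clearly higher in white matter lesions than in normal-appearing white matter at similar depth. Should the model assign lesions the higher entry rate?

Gadoterate enhances the signal while still inside vessels, so different blood volumes could make two tissues look different without any leakage. In Patlak analysis, though, the vascular contribution follows the plasma curve and enters the intercept, while accumulation enters the slope. Delivery by blood flow should not limit that slope either. White matter plasma flow is roughly 0.1 millilitres per millilitre per minute, a hundred or more times the usual transfer constants, so even a poorly perfused lesion is amply supplied.

The extra water in lesions lengthens their native T1, changing the signal produced by a given concentration, but T1 mapping accounts for that. It also gives the agent more room, which could reduce return to plasma during the scan. With a transfer constant of 0.0005 per minute and an extracellular fraction of 0.2, equilibration takes around 400 minutes. Over twenty minutes, backflux would alter the slope by only a few percent, too little to create a clear difference.

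Region averaging reduces noise but preserves shared errors, such as drift or contamination from enhancing cerebrospinal fluid. Here drift and motion are corrected, the masks are eroded and cleared of fluid, and we compare tissue at similar depth in the same person. Little remains that would selectively raise lesion slopes.

Finally, the slope reflects how much vessel wall is present as well as how leaky it is, since at low extraction it approximates permeability times surface area per tissue volume. That would matter if we were claiming that each unit of wall is more permeable in lesions. Our model, however, needs the amount entering each millilitre for a given plasma concentration, and that product is exactly the relevant quantity, measured with the same agent at a routine dose over a relevant period.

Yes, we can be reasonably confident in assigning lesions the higher entry rate, and should go ahead as planned.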